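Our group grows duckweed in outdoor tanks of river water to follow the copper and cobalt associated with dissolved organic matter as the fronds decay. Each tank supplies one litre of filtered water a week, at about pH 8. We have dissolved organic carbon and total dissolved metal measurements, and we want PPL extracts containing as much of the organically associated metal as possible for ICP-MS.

1. Bring the filtrate to a measured pH of 2 with trace-metal-grade HCl. At tank pH, most ligands are charged and escape with their metals. Protonation roughly quadruples carbon retention, outweighing the complexes that acid breaks. Expect about twice the copper and four times the cobalt.
2. Condition 1 g of PPL with methanol, then 0.01 M HCl, to wet it. Load slowly, staying below about 1 mmol carbon to avoid overloading.
3. Rinse away salts with two cartridge volumes of 0.01 M HCl, dry under nitrogen, and elute with at least 5 mL methanol. Weigh the eluate to find its volume.
4. Evaporate an aliquot, add 1 M nitric acid containing rhodium as internal standard, and sonicate for 10–15 minutes to redissolve it.
5. Compare blank-corrected replicates from one tank at both pH values, because these gains rest on limited river evidence. In brackish tanks, expect the copper and nickel advantage to vanish by a salinity of about 17.
6. Report "metal extractable by PPL at pH 2", since acid may redistribute metals among ligands.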